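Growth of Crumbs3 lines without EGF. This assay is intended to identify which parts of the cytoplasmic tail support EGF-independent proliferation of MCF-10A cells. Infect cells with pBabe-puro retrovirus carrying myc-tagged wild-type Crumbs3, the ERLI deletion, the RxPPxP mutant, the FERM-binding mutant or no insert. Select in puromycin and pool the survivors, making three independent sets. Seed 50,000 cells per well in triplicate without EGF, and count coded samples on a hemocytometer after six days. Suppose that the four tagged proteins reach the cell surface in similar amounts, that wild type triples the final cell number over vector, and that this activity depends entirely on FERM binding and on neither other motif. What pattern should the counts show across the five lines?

A hemocytometer count reflects the net result of attachment, division and death over six days. If Crumbs3 had no activity, all five lines would sit at the vector level, which need not equal the 50,000 cells seeded, because residual signaling and serum can support some growth.

A mutant could look inactive merely because its line makes less protein. To mimic a complete loss of function, however, that shortfall would have to be substantial. Here the four proteins reach the surface in similar amounts, and independent pools average out integration effects, so expression does not explain a difference. Crowding could also hide differences by capping the faster lines, but it would mainly conceal partial defects, and the other two motifs are taken to contribute nothing. The threefold gap between wild type and vector leaves ample room to see a complete loss.

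The counts should therefore fall into two groups. Wild type, the ERLI deletion and the RxPPxP mutant should each give about three times the vector count, while the FERM-binding mutant should be about equal to vector. That pattern would identify the FERM-binding motif as necessary for the EGF-independent increase in cell number, with the other two motifs individually dispensable.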